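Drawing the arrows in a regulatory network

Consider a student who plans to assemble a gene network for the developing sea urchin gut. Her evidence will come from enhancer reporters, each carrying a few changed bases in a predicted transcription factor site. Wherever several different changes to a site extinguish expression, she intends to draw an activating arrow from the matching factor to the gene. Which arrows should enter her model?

Each arrow needs a further check, because substitutions can silence an enhancer that tolerates losing the whole region. She should assay regional deletions alongside them. Where only the substitutions silence, the best bet is that a spoiled patch shuts down the remainder, with a lesser suspicion that deletion removes both an activator site and a repressor site. She should then invert the segment, mutated and unmutated, and alter adjacent sites singly and with the substitution before discarding the arrow. Long-range dispensability requires editing the native enhancer. For now, she should draw provisional arrows where both tests lower expression.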